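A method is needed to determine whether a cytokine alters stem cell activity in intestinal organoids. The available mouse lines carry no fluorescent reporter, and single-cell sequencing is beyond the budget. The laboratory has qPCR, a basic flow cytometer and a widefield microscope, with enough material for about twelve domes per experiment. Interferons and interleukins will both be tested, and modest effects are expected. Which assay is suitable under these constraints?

A secondary organoid formation assay is the best fit, because it measures stem cell function and needs only brightfield counting.

1. Assign four domes each to vehicle and two cytokines. Allow a day of recovery after passaging, since IFNγ can reduce, and IL-10 improve, the establishment of freshly broken fragments. Then treat for 48 to 72 hours at doses that leave the organoids intact.
2. Wash, then dissociate three domes per condition separately in TrypLE for 5 to 10 minutes at 37°C. Keep the fourth for RNA.
3. Pass through a 40 µm strainer, confirm single cells and count with a viability dye.
4. Replate equal numbers, about 2,000 to 5,000 live cells per dome, without cytokine. Supplement ENR with 10 µM Y-27632 and either Wnt3a or 3 µM CHIR99021 for the first two to three days.
5. Count organoids blind on days 5 to 7, using a fixed size threshold.

Report both formation efficiency and live cell yield per original dome, since killing differentiated cells can raise efficiency without adding stem cells. Modest effects will need at least three or four independent experiments, ideally from different mice, each paired with its own vehicle.

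qPCR for Lgr5, Olfm4 and Ascl2 provides supporting evidence, although interferons can lower these markers while regenerative capacity persists. EdU flow cytometry is better if the question is proliferation. If single cells survive poorly, replating equal fragment numbers is a more forgiving but less precise alternative.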